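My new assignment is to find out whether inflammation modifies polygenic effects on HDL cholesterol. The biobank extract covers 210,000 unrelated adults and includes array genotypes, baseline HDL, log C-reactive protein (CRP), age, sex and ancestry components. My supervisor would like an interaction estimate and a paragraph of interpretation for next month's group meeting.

My first instinct is interaction score times measured CRP. But CRP is partly inherited too. Should HDL modify the genetic effects on CRP, those variants would enter my score, and the product would have HDL hidden inside it. That is bias in the estimate, which sandwich errors leave untouched. Genetically predicted CRP lacks the offending term, so it belongs in the product.

After standardizing, I'll split 80:20. In the larger part, HDL ~ G + CRP + G×CRP + covariates supplies weights for S_add and S_int, while CRP ~ G + covariates supplies S_CRP. In the smaller part, I'll standardize the scores, make sure S_CRP tracks CRP, and fit:

HDL ~ S_add + measured CRP + S_int + **S_int×S_CRP** + covariates.

Next I'll rerun both scans and the final model with the traits switched, judging each product at 0.025.

One significant direction is persuasive only if the other test had decent power, and it still won't prove causation. Since the evidence for this approach is chiefly simulated, I'll check power and calibration by generating null and one-way interactions on our genotypes.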